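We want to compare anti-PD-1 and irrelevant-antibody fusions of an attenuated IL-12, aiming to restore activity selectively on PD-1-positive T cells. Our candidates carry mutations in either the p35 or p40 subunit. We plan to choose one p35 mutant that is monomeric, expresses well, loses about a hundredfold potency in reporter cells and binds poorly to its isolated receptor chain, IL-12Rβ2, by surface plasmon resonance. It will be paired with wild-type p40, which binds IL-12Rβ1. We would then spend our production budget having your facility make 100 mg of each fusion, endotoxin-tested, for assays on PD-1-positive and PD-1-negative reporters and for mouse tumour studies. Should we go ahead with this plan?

Choosing a monomeric, well-expressed mutant makes gross misfolding an unlikely explanation for lost potency, and endotoxin testing addresses the obvious source of spurious inflammation. Neither issue gives us reason to delay. The harder question is whether weak activity as a free cytokine predicts selective activity as a fusion.

Poor binding to isolated IL-12Rβ2 does not mean poor engagement on a cell. Wild-type p40 can still capture IL-12Rβ1, holding mutant p35 at the membrane, where its high local concentration can compensate for a weak interaction. This is the same proximity effect we want from PD-1, except that it is available on responsive cells lacking PD-1 too. The antibody may therefore add less than we hope, since the cytokine already has an anchor. Conversely, if the mutation prevents productive receptor assembly, a second anchor may fail to restore signalling. Weakening p40 could make capture depend more on PD-1 while preserving IL-12Rβ2 engagement, although that also needs testing.

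The hundredfold reporter shift is real evidence of attenuation, but it may not be enough. If wild-type IL-12 acts at around ten picomolar, the mutant acts at around one nanomolar. An antibody fusion given at 1 mg/kg can initially reach roughly a hundred nanomolar in plasma and persist for days. Both fusions could then stimulate untargeted T and NK cells, and because IL-12 signalling raises IL-12Rβ2 expression, a weak initial response could reinforce itself. None of our selection criteria measures the gap between targeted and untargeted activity.

We should hold the 100 mg order. Inadequate selectivity is a substantial risk rather than a certainty, but we are confident these criteria cannot justify the whole budget. We would first make small batches of both fusions for several p35 and p40 mutants, and compare full dose responses on matched PD-1-positive and PD-1-negative reporters. After checking the best pair on activated primary mouse T and NK cells at expected exposures, we can scale up if a useful window remains.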